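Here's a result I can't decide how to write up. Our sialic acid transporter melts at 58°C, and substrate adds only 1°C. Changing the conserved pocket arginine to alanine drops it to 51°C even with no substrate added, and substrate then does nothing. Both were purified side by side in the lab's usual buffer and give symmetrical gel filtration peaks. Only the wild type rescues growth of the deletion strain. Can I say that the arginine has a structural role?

Not yet. You can say that the mutation lowers thermal stability, but my first suspicion is that your wild type already has something bound. Carried-over sialic acid or a buffer anion held by the arginine would explain both the small substrate shift and the mutant's lower melting temperature. Alternatively, the arginine may make stabilising contacts within the protein.

Check the buffer for citrate, phosphate, sulfate or acetate. Look for millimolar TCEP too, since it carries three carboxylates, though it may not bind a sialic acid pocket. Dialyse both proteins extensively into HEPES and NaCl with matched detergent, omitting any reductant or using β-mercaptoethanol if your assay tolerates thiols, then repeat the melts with 0 to 10 mM neutralised sialic acid. If the wild type falls towards 51°C and substrate restores it, the gap was largely ligand stabilisation. If the gap persists, check a heat-denatured sample for released sialic acid by LC-MS. A 7°C difference between empty proteins would support a stabilising role, especially if a structure shows suitable contacts.

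The symmetrical peaks argue against gross misfolding, while failed rescue could reflect lost binding, transport or expression, so blot membranes from the rescue strains. Losing a 1°C shift is weak evidence about binding, which ITC would test better.

For now, I'd write: "Replacing the conserved arginine with alanine abolished complementation and lowered the apparent melting temperature from 58°C to 51°C in the absence of added substrate, although the protein still eluted as a symmetrical peak."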